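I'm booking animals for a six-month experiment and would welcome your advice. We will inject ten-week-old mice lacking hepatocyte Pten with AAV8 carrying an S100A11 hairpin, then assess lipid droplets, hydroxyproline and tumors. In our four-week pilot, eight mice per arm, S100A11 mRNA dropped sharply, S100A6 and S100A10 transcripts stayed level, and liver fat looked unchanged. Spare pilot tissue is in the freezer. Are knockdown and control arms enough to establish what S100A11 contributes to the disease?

Your only evidence that S100A10 was spared is its transcript. After a month of S100A11 silencing in Pten-deficient liver, S100A10 protein can be partly gone while its mRNA looks normal. A quick hepatocyte experiment can miss this too. Support is limited to one model and the mechanism is unknown, so let your pilot tissue decide the design.

1. Before booking, blot all sixteen livers for S100A11 and S100A10 with antibodies that do not cross-react. Pair each blot with RT-qPCR from that liver.
2. Correct for loading or reference genes, then express each value as a fraction of the control average. A fall confined to S100A10 protein points to a post-transcriptional effect. If its RNA also falls, consider hairpin cross-targeting or altered transcription.
3. If the protein is down, two arms are too few. Add one that silences only S100A10, aiming for similar depletion. Some work finds that this relieves steatosis and other work finds that it aggravates it, for reasons still untested. You need your own answer to know whether a fat benefit might be inflated or masked.
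4. In that case, also include a second S100A11 hairpin and a knockdown arm with S100A10 returned to control levels. The two losses may interact, so subtraction cannot replace these arms.
5. Repeat the blots and qPCR at six months. Nearly complete silencing can slip to about half within a few months. Your pilot's unchanged fat is no reason to stop, as four weeks may be too early.
6. Keep tumor count and volume as separate outcomes. S100A10 loss promotes tumors in fatty liver, so a flat count could conceal protection from losing S100A11.

Unless S100A10 proves preserved or is restored, write about what the treatment did. Give the steatosis result from the S100A10 arm, and explain that secondary loss might contribute to lower hydroxyproline and offset a reduction in tumors.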